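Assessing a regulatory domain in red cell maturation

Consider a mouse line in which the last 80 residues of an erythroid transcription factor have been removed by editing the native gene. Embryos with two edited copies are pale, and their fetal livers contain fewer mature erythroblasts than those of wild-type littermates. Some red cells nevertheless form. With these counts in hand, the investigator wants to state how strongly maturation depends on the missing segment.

Even pale embryos may be partly rescued. Removing a regulatory segment can raise a factor's abundance two- to threefold, letting quantity compensate for weak activity. Breed deletion-over-null embryos alongside homozygotes from the beginning. Stain stage-matched cells for a retained epitope, and convert geometric mean fluorescence to R = (mutant − null)/(wild type − null). Score both genotypes, but base the main wild-type comparison on the one with R nearest one. The evidence for this effect rests on a single factor, so measure every new allele.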